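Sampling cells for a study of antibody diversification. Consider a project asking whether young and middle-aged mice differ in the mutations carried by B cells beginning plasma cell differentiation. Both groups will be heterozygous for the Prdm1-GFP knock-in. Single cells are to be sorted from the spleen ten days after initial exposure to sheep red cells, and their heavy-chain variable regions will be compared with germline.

Select on GL7 and GFP jointly within the B220-positive, IgD-low, CD95-positive population. A GL7-positive gate alone overlooks mutated, GFP-bright cells, probably because germinal center cells give up GL7 as they differentiate. Abandoning the marker entirely brings in GL7-negative dim cells, most of which are unmutated at this stage, as are conventional B220-intermediate, CD138-positive plasma cells.

As a practical default for both age groups, exclude those last two populations, collect the GL7-positive cells that express GFP, and add the bright cells whose GL7 is low or absent.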